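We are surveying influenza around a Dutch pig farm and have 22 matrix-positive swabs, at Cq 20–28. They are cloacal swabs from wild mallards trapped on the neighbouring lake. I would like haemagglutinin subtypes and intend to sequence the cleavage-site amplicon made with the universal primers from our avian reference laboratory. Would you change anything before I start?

Go ahead with the universal primers. They can fail badly on viruses from European pigs, even at high loads, probably because swine lineages differ from the avian viruses used to validate them. That situation calls for a pool with one pair per swine lineage. Your swabs come from mallards, so they should contain the kind of virus these primers were made for, regardless of the farm nearby.

Run the established RT-PCR with positive and negative controls, purify and sequence the products, and assign subtypes by comparison with avian references.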